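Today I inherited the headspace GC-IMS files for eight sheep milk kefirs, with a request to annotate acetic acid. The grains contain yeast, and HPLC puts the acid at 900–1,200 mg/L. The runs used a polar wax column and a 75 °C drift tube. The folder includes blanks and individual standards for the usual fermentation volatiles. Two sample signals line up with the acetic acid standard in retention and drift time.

Is there any reason for me to distrust this match? The trouble I know of arises on 5%-phenyl columns, where the acid elutes early. There it can go unseen even at 700 mg/L while ethyl acetate and diacetyl supply lookalike peaks. Reports are mixed, so anyone using that phase should check all three standards and a low-yeast sample with at least as much acid. An overlap with diacetyl would be grounds to try a drift tube near 120 °C or a polar column.

These runs already used a polar column. Wax retains acetic acid far longer than ethyl acetate, diacetyl or ethanol, so they cannot account for signals at its retention time. The standards in the folder let me see that at a glance.

Ordinary matching is therefore appropriate. I will inspect the blanks for carryover, label both signals as acetic acid, copy their monomer or dimer designations from the standard and integrate them. The HPLC concentrations will go alongside. I have no reason to order comparison ferments or change the temperature.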